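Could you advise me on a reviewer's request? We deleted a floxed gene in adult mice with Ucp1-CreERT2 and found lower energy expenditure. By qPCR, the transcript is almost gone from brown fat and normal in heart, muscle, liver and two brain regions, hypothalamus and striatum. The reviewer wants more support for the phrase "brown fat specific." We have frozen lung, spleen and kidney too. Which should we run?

Choose the tissues after surveying a reporter cross. All three could be negative while you miss the choroid plexus, where Ucp1-CreERT2 can recombine in a small fraction of cells despite normal hypothalamic and striatal mRNA. That evidence is limited and qualitative, so check it in your colony.

1. Breed your exact driver to Rosa26-tdTomato. Reproduce your induction age, tamoxifen schedule and housing temperature, with Cre-negative controls for background and uninduced carriers for leakiness.
2. Inspect organs broadly for fluorescence and cut sections, including ventricles with the plexus in place.
3. Dissect each positive site separately from your knockouts and test for the recombined allele. Fluorescence alone does not prove your gene was deleted.
4. If the gene is lost somewhere it could influence energy expenditure, confirm the phenotype by local deletion or with another driver. The plexus matters little if it does not express your gene.

If the deadline rules out breeding, replace "brown fat specific" with the tissues tested, and add: "This line has been reported to recombine a reporter in a small fraction of choroid plexus cells, a site not assessed here."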